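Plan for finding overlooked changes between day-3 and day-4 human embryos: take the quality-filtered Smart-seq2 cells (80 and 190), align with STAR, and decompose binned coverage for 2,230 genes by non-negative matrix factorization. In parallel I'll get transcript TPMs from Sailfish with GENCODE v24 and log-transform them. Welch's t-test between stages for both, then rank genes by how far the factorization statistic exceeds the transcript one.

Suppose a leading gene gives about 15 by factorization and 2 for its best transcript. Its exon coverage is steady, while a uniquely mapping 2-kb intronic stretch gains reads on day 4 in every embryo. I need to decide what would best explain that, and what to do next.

With 80 and 190 cells, a t of 15 means a separation of roughly two standard deviations, against about 0.3 for your transcript. Recurrence in every embryo rules out one odd embryo, and unique mapping makes misplaced reads unlikely. Sailfish counts only annotated transcripts, so it would miss a real change here.

The main alternative is nascent RNA, since embryonic transcription is rising while maternal mRNA decays, which could leave exons steady. Introns typically last minutes and mRNAs hours, so I'd roughly expect intronic depth at a few percent of exonic depth, spread over several introns. Oligo-dT priming at an internal A-rich tract could concentrate that into a block of 1–2 kb, but should usually give weak, scattered blocks. One strong, isolated block fits a stable RNA better.

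Your likeliest explanation is an unannotated RNA induced on day 4, either an alternative exon or an independent transcript nested in the intron. Steady exons somewhat favour the latter. Check newer annotations, neighbouring introns and genomic A-tracts at the block's edges, then look for STAR junctions to host exons and untemplated poly(A) tails. Smart-seq2 is unstranded, so confirm with strand-specific RT-PCR and 5′ and 3′ RACE before calling it a host isoform.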